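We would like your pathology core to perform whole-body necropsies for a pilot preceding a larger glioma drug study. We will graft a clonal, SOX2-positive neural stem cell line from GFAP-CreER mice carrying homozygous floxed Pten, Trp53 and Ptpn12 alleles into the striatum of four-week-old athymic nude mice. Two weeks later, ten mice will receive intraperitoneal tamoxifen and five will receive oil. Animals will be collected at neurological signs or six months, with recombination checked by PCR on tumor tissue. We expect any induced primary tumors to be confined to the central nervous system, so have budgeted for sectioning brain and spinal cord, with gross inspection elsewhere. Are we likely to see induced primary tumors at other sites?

An induced tumor requires a cell that carries both CreER and the floxed alleles and is exposed to tamoxifen. Intraperitoneal dosing reaches the whole body, and GFAP-driven recombination can occur outside the central nervous system, for example in nonmyelinating Schwann cells and enteric glia. In the donor mice, deleting these tumor suppressors could therefore produce peripheral tumors. The nude recipients, however, carry neither CreER nor floxed alleles, so only grafted cells and their descendants can respond.

The next issue is what the graft contains and where it can be at induction. A clonal neural stem cell line leaves little scope for a separate contaminating population, and even a change in differentiation would alter tumor histology rather than location. Over two weeks, migration at tens to hundreds of micrometers a day could carry cells up to several millimeters through the brain. Entry into a ventricle could spread them farther, to the meninges or spinal cord, but those sites fall within the planned sectioning.

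Escape from that compartment is much harder. Any cells entering blood during injection should be a small fraction of the inoculum, and they would have to survive in foreign tissue for two weeks with their tumor suppressors still essentially intact. Reflux along the needle track could produce growth at the skull or scalp, but this would be local graft seeding, which gross inspection should reveal. Later distant spread from an established glioma would be metastasis rather than another primary, and neurological signs would be expected to end the experiment first in most animals.

Leaky CreER activity could produce tumors without tamoxifen, but these would still arise from the graft, and the oil group and recombination PCR address that possibility. The hosts will be only about seven to eight months old at the latest collection, so spontaneous tumors should be uncommon among 15 animals. An incidental mass, such as a lymphoma, would lack the recombined alleles on the planned PCR.

Induced primary tumors outside the central nervous system are therefore unlikely. The pilot should proceed as budgeted, with sectioning of brain and spinal cord and gross inspection elsewhere.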